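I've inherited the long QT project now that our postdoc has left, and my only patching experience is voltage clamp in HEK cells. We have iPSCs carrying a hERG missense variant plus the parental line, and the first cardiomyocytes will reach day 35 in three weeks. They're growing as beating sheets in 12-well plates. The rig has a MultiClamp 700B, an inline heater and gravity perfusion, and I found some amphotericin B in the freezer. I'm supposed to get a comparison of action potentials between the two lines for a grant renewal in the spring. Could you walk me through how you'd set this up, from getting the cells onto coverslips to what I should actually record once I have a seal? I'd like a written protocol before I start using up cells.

I'd use perforated patch on small clusters, practising on parental cells first. Around day 30, dissociate with TrypLE for 5 to 10 minutes and seed 10,000 to 20,000 cells per Matrigel-coated 12 mm coverslip in RPMI/B27 with 10 µM Y-27632 overnight. Record 5 to 10 days later.

Perfuse at 35 to 37 °C with (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, pH 7.4. Fill 2 to 4 MΩ pipettes with 125 potassium gluconate, 20 KCl, 5 NaCl and 10 HEPES, pH 7.2, plus 240 µg/mL amphotericin from fresh DMSO stock. Keep it dark, remake it every two hours, and fill the tip with drug-free solution to help sealing.

After sealing, wait 10 to 20 minutes for access below 30 MΩ. A sudden drop means rupture. Switch to I=0, record 1 to 2 minutes of spontaneous activity, then enter current clamp and balance the bridge. Pace at 1 Hz, 0.5 Hz where possible, then 2 Hz, with 3 ms pulses at 1.2 times threshold. Report capture at each rate, since fast pacing loses long-APD clusters. Use single cells if clusters won't capture.

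After a minute in each condition, including unpaced, average ten beats for APD50, APD90, cycle length, amplitude, upstroke velocity and both maximum diastolic and take-off potentials, noting afterdepolarisations and any holding current. Prespecify spontaneous and 1 Hz APD90 as endpoints, correcting for two tests. Pacing can hide a hERG phenotype, probably by pre-empting differences in late diastolic voltage. If only spontaneous APD differs, compare at similar cycle lengths.

Aim for 15 to 20 recordings per line across three differentiations, blinded and age-matched, and start the next batches now.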